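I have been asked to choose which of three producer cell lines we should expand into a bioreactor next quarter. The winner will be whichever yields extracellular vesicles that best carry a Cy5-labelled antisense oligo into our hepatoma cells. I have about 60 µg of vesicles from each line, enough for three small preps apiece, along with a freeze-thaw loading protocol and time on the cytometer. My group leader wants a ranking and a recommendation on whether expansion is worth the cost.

The ranking is only as sound as the uptake measurement beneath it. Ultracentrifuging 20 µg after loading can remove nearly all vesicle-associated signal, so I might rank the lines by pellet recovery or reject three working carriers. I have not verified recovery, so I will skip the spin.

I will load each 20 µg prep with 1 nmol of oligo in 20 µL of Opti-MEM over three freeze-thaw cycles. The entire mixture goes onto about 100,000 cells, in a final 250 µL with vesicle-depleted serum. Control wells get the same 1 nmol without vesicles, making both 4 µM. I will also include untreated and lipofected cells.

After 4 hours, I will wash the cells and score each line as fluorescence with vesicles minus fluorescence with free oligo, reporting percent positive too. If the differences are within replicate scatter, I will request material for a dose titration before choosing. Even a clear winner has not shown cytosolic delivery, so I will recommend a knockdown test before we commit the money.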